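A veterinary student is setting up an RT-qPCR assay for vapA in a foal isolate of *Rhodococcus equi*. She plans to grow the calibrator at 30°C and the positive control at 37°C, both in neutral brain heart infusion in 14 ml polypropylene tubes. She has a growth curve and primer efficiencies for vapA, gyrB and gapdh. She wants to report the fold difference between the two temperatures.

Move every culture into glass, starters included, before collecting any RNA.

**1. Why is setting the incubator to 30°C insufficient?**

Some plastic tubes switch vapA on at that temperature, lifting its mRNA by as much as roughly seventyfold. Every result is divided by the calibrator, so a true difference of a couple of hundredfold could appear to be about threefold.

**2. How should she establish a sound baseline?**

She should dilute overnight starters to an OD600 of 0.1 and shake three independent cultures per temperature in loosely capped glass tubes. She should harvest at matching growth phases, confirm that pH has not dropped, and stabilize RNA promptly. After normalization to gyrB and gapdh, the temperatures should differ on the order of a hundredfold.

**3. Could she use a plastic brand that worked for a colleague?**

She could only after testing her own lot, because lots of one product differ. Several tubes must match glass at 30°C within replicate variation, with equal fill and shaking. The evidence covers few strains, so this also checks her isolate.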